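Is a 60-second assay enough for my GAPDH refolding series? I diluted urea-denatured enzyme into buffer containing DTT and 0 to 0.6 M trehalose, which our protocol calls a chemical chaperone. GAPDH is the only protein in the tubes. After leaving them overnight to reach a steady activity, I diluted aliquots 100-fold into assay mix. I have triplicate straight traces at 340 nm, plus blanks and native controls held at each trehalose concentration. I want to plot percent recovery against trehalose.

A hasty report might label your recoveries as underestimates just because the experiment involves GAPDH and something called a chaperone. That would cast doubt on sound measurements. Your 60-second traces are enough.

The concern applies to a protein chaperone, such as trigger factor, that reversibly holds nearly folded subunits. Enough can survive dilution to keep rebinding them, which postpones assembly and makes the trace curve upward for ten minutes or longer. In that case, you would record past the lag and use the steepest straight segment.

Your tubes contain no protein besides GAPDH. Trehalose influences stability through its effect on the solvent and does not hold a reserve of subunits in tight complexes. Assembly has had all night to finish, so you can use the ordinary analysis.

1. Fit a line to the early linear portion of each trace, leaving out any mixing disturbance. The same interval can serve for all samples if they are all straight within it.
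2. Subtract the slope of the matching blank to remove background drift.
3. Treat the native controls identically. Pair each sample with the control held at the same trehalose concentration, which accounts for effects of the sugar on storage or on the assay.
4. Confirm that each pair contained equal amounts of total enzyme, and calculate recovery (%) = 100 × corrected initial sample slope/corrected initial native slope.
5. Plot the mean and spread against trehalose concentration. State whether the triplicates were separate refolding reactions or repeated assays of one tube.

There is no need to repeat the series with long recordings. Later slopes would tend to fall as substrate is consumed and product accumulates, so the initial ones best represent the activity you recovered.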